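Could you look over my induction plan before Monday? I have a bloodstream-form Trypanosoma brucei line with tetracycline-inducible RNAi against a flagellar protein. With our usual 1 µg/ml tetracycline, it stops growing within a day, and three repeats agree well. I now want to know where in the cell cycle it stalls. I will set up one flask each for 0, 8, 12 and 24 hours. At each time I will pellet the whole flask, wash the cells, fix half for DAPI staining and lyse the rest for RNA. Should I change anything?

Go ahead with 1 µg/ml tetracycline.

The choice and dose of inducer become critical when cells must resume growing after it is removed. Carryover from a large excess could then prolong knockdown and make a reversible arrest look permanent. For that purpose you would use doxycycline, titrated from around 300 pg/ml to the lowest dose that fully arrests growth. Your cells are all fixed or lysed straight after the wash, so leftover inducer has no recovery to interfere with. You need strong, consistent induction, which your usual dose already provides.

1. Split one log-phase culture among the flasks, and include an uninduced partner for each time point. Seed them thinly enough that the controls stay in log phase.
2. Add tetracycline, and count the cells at each harvest.
3. Fix and lyse promptly, handling every sample alike.
4. Score nuclei and kinetoplasts in a few hundred cells per sample, and measure target mRNA to confirm knockdown.

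Give most weight to the earliest change after the mRNA falls, since later abnormalities may be secondary.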